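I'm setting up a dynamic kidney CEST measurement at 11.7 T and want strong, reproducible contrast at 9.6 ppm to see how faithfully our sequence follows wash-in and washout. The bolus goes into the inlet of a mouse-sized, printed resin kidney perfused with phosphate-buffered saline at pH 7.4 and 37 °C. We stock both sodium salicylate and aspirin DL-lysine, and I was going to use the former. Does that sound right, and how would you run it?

Yes, use sodium salicylate. The choice is less obvious in a living mouse, where esterases convert intravenous aspirin within minutes and the precursor can produce more kidney contrast, possibly because it distributes differently. Your kidney is resin and carries only buffer. It has no enzymes to expose aspirin's phenolic proton, and the pump determines delivery. Aspirin would give only a slight, drifting signal from slow spontaneous hydrolysis.

1. Dissolve sodium salicylate in your perfusate at 50 mM, or 8.0 mg/mL, and readjust to pH 7.4. Prepare reference tubes at 0, 5, 10, 25 and 50 mM.
2. Purge bubbles, position the tubes beside the model, and let everything reach 37 °C. Keep temperature and pH steady, since both affect proton exchange.
3. Shim with the pump running and acquire a B0 map.
4. Record unsaturated images, M0, followed by several minutes of baseline at ±9.6 ppm. Begin with 6 µT saturation for 3 seconds and a 10-second repetition time, keeping that repetition time for M0.
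5. Introduce a fixed volume at a fixed rate, and alternate the offsets until the signal returns to baseline. Each pair takes at least 20 seconds, so make the passage last several minutes. Keep flow slow enough that saturated water stays in the slice until readout.
6. Calculate ST = 1 − Mz(+9.6 ppm)/M0, with Mz the saturated signal, and subtract mean baseline ST. Convert to concentration using the tubes, after subtracting the blank from their values.
7. Smooth only as much as necessary, because there is no breathing motion and a long window would distort the curve you are testing.
8. Flush and repeat to assess reproducibility. Check that the blank stays flat, and compare the outlet curve with ultraviolet absorbance in timed effluent samples, allowing for tubing delay.

Agreement between those curves will show that your sequence follows the bolus properly.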